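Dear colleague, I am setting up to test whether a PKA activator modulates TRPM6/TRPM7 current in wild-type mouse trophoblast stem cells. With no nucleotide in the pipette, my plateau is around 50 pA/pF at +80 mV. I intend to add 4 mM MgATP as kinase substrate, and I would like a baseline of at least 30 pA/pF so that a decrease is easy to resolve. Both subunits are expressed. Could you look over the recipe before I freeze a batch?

I would freeze a batch at 1.5 mM instead, after a short pilot, because 4 mM will probably miss your target.

1. Estimate the baseline as 50 / (1 + ([MgATP]/3.2)^1.8), using mM. This predicts about 20 pA/pF at 4 mM, 15 at 5 mM and 40 at 1.5 mM. Your target sets a ceiling near 2.5 mM.

2. Do not count on TRPM6 to remove the inhibition, as it reportedly does after overexpression. In your cells it raises the IC50 only from about 1.5 to 3.2 mM.

3. Match calculated free Mg2+ across solutions, since it inhibits separately. The MgATP effect will remain.

4. Interleave cells at 0 and 1.5 mM, measuring at +80 mV after roughly 400 seconds. Expect a ratio near 0.8. If yours is clearly different, record several concentrations and refit.

5. Confirm that a known PKA response survives at 1.5 mM. The inhibition curve cannot tell you how much substrate the pathway needs.

6. Set your cell numbers from the amplitude and variance in the solution you finally choose.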